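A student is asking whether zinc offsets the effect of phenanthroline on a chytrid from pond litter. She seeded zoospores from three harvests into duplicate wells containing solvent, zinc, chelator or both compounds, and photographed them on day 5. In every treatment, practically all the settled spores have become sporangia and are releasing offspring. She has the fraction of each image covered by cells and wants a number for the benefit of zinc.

Most people would subtract chelator-only coverage from coverage with both compounds. To see whether that works, consider where coverage comes from.

Suppose a field of area F receives N spores. A fraction g develop, each producing area a, while the rest keep their tiny area s. Ignoring overlap,

coverage = N[ga + (1 − g)s]/F.

The fraction 1 − g includes both dead spores and living, arrested ones. When g approaches zero, coverage approaches Ns/F however many survive. Zinc could then preserve life invisibly, and detecting that would require moving all wells into plain medium and photographing them about four days later.

Here, practically every spore developed in every treatment. With g near one, coverage becomes Na/F, and there is no arrested population to uncover. At equal seeding, the ordinary subtraction measures the growth benefit:

benefit = combined coverage − chelator-only coverage.

She should test this day 5 contrast with a beta mixed model containing zinc, chelator and their interaction, with harvest as a random effect. Comparing zinc alone with solvent shows whether zinc also helps without the chelator.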